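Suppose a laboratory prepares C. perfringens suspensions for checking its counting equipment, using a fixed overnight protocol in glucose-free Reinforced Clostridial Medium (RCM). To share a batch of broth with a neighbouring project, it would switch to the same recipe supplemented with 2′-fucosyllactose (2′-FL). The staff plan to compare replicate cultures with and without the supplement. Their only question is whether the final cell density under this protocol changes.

Final density arises from a strain, a medium and an incubation together. Holding all three fixed apart from the supplement gives:

Supplement effect = mean density with 2′-FL − mean density without it.

Trouble begins when a difference near zero is read as inability to use the sugar. C. perfringens plateaus early in RCM either way, yet the same strains consume 2′-FL in yeast-Casitone medium. A claim about ability therefore requires that second medium and a measurement of sugar loss. If a negative persisted there, a GH95 fucosidase gene would argue for more media chiefly when the enzyme could meet its substrate, so one would first check both predicted secretion and the presence of a fucosyllactose transporter.

Here, however, the quantity wanted is density under the fixed RCM protocol. Any limit imposed by RCM is part of that quantity, and the subtraction estimates it directly. Another broth would answer a question these staff have not asked.

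Run the replicate RCM cultures, calculate the difference with its confidence interval, and share the broth if that interval lies within the laboratory's tolerance.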